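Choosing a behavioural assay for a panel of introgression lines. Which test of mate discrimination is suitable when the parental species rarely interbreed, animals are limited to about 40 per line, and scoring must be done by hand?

I'd use no-choice, single-pair trials and score courtship, because interspecific mating will be too rare to separate lines. Test each animal with both species on separate days in balanced order, interrupting before mating. Ten minutes is a reasonable start. Record latency and whether courtship (or receptivity, for females) is occurring every 30 seconds, which lets you watch several pairs at once.

Pilot a few lines first, since one segment may shift preference without overcoming rejection of the donor species. If donor partners elicit almost nothing, try F1 partners in their place, provided they carry the donor cue and are courted sometimes but clearly disfavoured.

Compare the two partner types within each line to separate discrimination from low vigour. Score blind, spread each line across days and include both parental species in every block. Forty animals will reveal only fairly large effects, so retest the best lines.

Simultaneous choice is better if animals court almost anything offered alone.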